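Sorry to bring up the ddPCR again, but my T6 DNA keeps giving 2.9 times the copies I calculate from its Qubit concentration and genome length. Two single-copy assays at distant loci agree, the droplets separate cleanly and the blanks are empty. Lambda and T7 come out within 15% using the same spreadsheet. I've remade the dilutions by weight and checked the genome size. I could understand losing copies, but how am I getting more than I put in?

You're very probably putting in more DNA than the Qubit reports. T6 has heavily glucosylated hydroxymethylcytosine, which can give much less dye signal than the unmodified standard. Lambda and T7 lack it, so they behave.

Measure the stock by A260. If it reads roughly three times the Qubit value, trust the ddPCR and use that stock to calibrate future T6 dye readings. When converting mass to copies, allow roughly 15 to 20% extra mass per base pair for the modifications.

The other candidate is denatured DNA, which Qubit under-reads and whose strands enter separate droplets, up to doubling the count. That also gives an A260 mismatch, so if the stock was boiled, alkali-treated or stored in water, repeat with a fresh prep in TE.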